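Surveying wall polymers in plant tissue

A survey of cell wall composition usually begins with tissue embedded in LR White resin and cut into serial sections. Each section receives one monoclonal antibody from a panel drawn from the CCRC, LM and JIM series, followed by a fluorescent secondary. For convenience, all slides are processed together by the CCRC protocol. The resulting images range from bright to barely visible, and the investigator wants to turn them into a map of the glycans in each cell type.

Before making that map, check the salt in the buffer. CCRC protocols commonly contain 500 mM NaCl, in which LM and JIM antibodies can bind inconsistently. A dim wall may therefore hold plenty of epitope, however well the CCRC slides worked.

Prepare 10 mM potassium phosphate, pH 7.2, in two versions, with 500 mM NaCl for CCRC slides and 100 mM for separate LM and JIM slides. Use the matching version for every wash and for diluting the secondary. Matching the block and primary diluent is also sensible. Keep each antibody's buffer constant across samples, and report it.

Because LM and JIM antibodies come from rat and CCRC antibodies from mouse, salt sensitivity can imitate a failed anti-rat secondary. To distinguish them, label adjacent sections at both concentrations, with known positive tissue, no-primary controls and identical exposures. If specific signal returns at 100 mM, repeat the affected labeling.

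This advice rests on one laboratory's experience with Arabidopsis. Some antibodies may tolerate high salt, and successful protocols in ordinary PBS or TBS need no change.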